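Read hastily, a convoluted stem cell in a fly gut suggests that a gene knockdown still deforms cells when their death is blocked. However, the blocking protein, DIAP1, can enlarge cells by an unknown route, and bigger cells are more convoluted anyway. Shapes must be compared at similar sizes.

Mice that learn an eyeblink poorly can similarly appear to time it badly, since stray twitches account for more of their detected blinks. Latencies must be compared at similar amplitudes. Each score responds to an incidental trait that is unevenly shared between groups.

**Worked case**

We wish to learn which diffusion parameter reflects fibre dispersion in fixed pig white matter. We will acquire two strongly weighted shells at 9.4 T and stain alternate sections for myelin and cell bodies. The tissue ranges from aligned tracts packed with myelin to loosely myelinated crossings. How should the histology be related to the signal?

Aligned and crossing voxels are unequal in a further quantity that feeds the measurement, so their raw contrast mixes two effects. Myelin density takes the place of cell size and blink amplitude. Left uncontrolled, it would make dispersion resemble a loss of axons.

Diffusion is especially vulnerable because the two changes reduce anisotropy alike, leaving a small spherical mean shift to decide between them. In macaque tissue, regression on dispersion alone can consequently select extra-axonal space replacing axons with near certainty. The same should be suspected in the pig.

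Compare dispersion at equal density by regressing jointly. Fit each shell's mean and anisotropy on an intercept and the centred area fraction and dispersion of both stains. Score candidates from those slopes, then repeat with dispersion alone. If the suspicion is right, the winners should differ, and only the joint fit should show flat means.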